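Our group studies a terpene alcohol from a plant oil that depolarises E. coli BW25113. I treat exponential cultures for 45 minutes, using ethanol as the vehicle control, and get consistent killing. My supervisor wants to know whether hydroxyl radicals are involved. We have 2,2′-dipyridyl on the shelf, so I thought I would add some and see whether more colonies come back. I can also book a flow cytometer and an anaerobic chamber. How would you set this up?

Book both, because colonies alone cannot settle this. Your terpene acts on membranes, and with such compounds dipyridyl can push the radical signal, DNA damage and death upward, even at a dose that kills nothing by itself. A failed rescue is interpretable only after you see the signal fall in cells given terpene and chelator together. Rescue from some other stress would not substitute for that.

Start at least three separate cultures and divide each among six tubes: ethanol or terpene, each with 0, 250 or 500 µM dipyridyl. After your 45 minutes, obtain colony-forming units (CFU) and a cytometer reading with hydroxyphenyl fluorescein (HPF) for every condition. Run undyed portions too. Express killing as log10(ethanol CFU / terpene CFU), always pairing tubes with the same chelator dose.

Look at the fluorescence first. If dipyridyl lowers it and also reduces killing, radicals may be contributing. If it brings fluorescence down to baseline and the cells still die, they are probably not needed. If the cells stay bright or get brighter, you cannot decide. Extra deaths would indicate an interaction with dipyridyl, while level counts could conceivably hide protection balanced by harm. With level counts and no verified suppression, tell your supervisor that the question remains open.

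Then use the chamber, even if you saw protection. Compare killing and HPF inside it and in air, with no chelator. Grow the chamber's starters anaerobically, purge the medium of oxygen, and make sure an obligate aerobe will not grow there. If the terpene kills just as well, it does not need reactive oxygen, although that could still play a part in air.

You may find that dipyridyl behaves normally. Evidence for the reversal is limited, and it can protect against some plant oil components, so let these measurements decide for yours. HPF is not wholly specific, which makes agreement between the two experiments valuable.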